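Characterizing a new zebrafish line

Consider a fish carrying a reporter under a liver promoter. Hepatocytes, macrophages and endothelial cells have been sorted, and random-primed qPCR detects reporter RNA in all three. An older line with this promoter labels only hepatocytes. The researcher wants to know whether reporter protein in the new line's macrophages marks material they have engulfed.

Restriction must be established for each line and each RNA strand, whatever the promoter or functional evidence suggests. Mouse thymus illustrates why. Ordinary Ova qPCR marks only mature medullary epithelium in RIP-OVAhi, but also dendritic cells and other antigen-presenting subsets in RIP-mOVA. One plausible cause is antisense RNA, which yields the same amplicon as the message and survives DNase treatment. Whether a fish transgene behaves similarly has to be tested.

Begin with matching nontransgenic cells as negatives. Express the reporter and a hepatocyte marker relative to hepatocytes as 2^(−ΔΔCt). A large excess of reporter argues against carryover.

Then divide each RNA among three reverse transcriptions. The reverse primer alone copies sense RNA, the forward primer alone copies antisense, and enzyme without primer reveals self-priming. High background calls for tagged primers. Use standard curves to obtain background-corrected sense (S) and antisense (A) copies, and report S and S/(S+A). Validate these by hybridizing for sense RNA in situ with cell markers.

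Reporter protein supports engulfment only in macrophages that lack the sense transcript.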